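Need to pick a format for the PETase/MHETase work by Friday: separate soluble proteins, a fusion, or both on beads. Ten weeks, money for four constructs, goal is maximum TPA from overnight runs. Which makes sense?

I'd use separate soluble proteins. Attack on solid PET is usually limiting, and separate enzymes let you optimize that step's temperature and loading without having to keep MHETase alive.

Spend the constructs on two thermostable PET hydrolases, such as LCC-ICCG and FAST-PETase, plus Ideonella MHETase. Hold the fourth for an alternative MHETase expression construct, since its soluble yield is often poor.

Start with amorphous PET powder at 10 to 20 g/L and 1 to 3 mg hydrolase per gram, in 100 to 200 mM phosphate at pH 8. Run LCC-ICCG at 65 to 70 °C or FAST-PETase at 50 °C for about 14 hours. Then cool to 30 °C, readjust the pH, and add MHETase at roughly a fifth of the hydrolase molarity for two hours, adding more if HPLC shows leftover MHET. Watch the pH closely, because complete hydrolysis of 20 g/L releases about 200 mM acid equivalents.

Allow three weeks for genes and expression, four for comparing conditions, and three for repeats and scale-up. If you try adding both enzymes together, free MHETase can slow PET breakdown, and overnight may be too short for relief of MHET inhibition to compensate. Evidence for this is mixed, so check TPA yield against the two-step run.

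A fusion is worth trying if you must run in one step near 30 to 40 °C, but it fixes the ratio and is limited by its less stable domain. Beads make sense when reuse matters, and then only for MHETase, since immobilized PETase contacts solid PET poorly.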